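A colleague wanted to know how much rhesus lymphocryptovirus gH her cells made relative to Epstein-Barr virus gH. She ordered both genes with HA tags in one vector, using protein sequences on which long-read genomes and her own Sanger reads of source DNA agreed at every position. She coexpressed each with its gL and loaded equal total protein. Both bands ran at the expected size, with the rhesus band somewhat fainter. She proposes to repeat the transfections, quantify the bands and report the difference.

Her proposal is sound. A faint rhesus band would call for a different response if the gene had been copied from the original RefSeq genome. That record has a probable assembly error near gH codon 614, which leaves the reading frame open, removes a cysteine and severely reduces expression. Neither matched vectors nor high overall identity would expose it, and it takes a comparison with independent sequence at each residue to find it.

Here, however, each design already rests on two independent determinations that agree throughout, one of them her own reads of source DNA. There is no disputed segment and no reason to resequence or rebuild. She should go ahead as follows.

1. Repeat the transfections on at least three separate days, keeping cell density, DNA amount, the ratio of gH to gL plasmid and harvest time the same. Include an empty-vector control and a transfection reporter.
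2. Lyse all samples in the same way and measure their protein concentrations.
3. Starting from equal total protein, run a twofold dilution series of each lysate on the same gel.
4. Image a total protein stain after transfer, then probe for HA so that one antibody detects the same epitope on both proteins.
5. Subtract background and keep only unsaturated bands whose signal falls in proportion to dilution.
6. Divide each HA signal by its lane's total protein signal. Then divide the rhesus value by the EBV value for each experiment, and report those ratios with their spread.
7. If the gap persists, compare reporter levels, gL expression and the amount of gH in the insoluble pellet.

If those controls are comparable, she can report a real difference in expression between the two constructs in these cells. Close homologues need not give equal yields.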